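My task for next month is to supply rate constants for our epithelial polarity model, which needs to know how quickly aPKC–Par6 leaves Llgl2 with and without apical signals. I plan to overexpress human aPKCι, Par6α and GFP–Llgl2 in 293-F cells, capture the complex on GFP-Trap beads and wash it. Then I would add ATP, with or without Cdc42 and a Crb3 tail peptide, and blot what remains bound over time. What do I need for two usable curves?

Above all, I need a slow baseline, and washed beads won't give me one. ATP alone removes about 80% of the aPKC–Par6 within a few minutes, even at 16 °C, so my two curves would nearly overlap. I have to load the complex with Mg-ADP first.

I will preincubate the beads with 10 µM ADP in buffer containing 10 mM MgCl2, at 16 °C. Release then starts with 100 µM ATP, with or without 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 C-terminal peptide. These amounts work, though they may not be the best. AMP-PNP can't substitute, because it leaves aPKC and Par6 on the beads. After loading, I expect little release with either ATP or the regulators separately, and full release in about 15 minutes with both.

Before the full series, I will divide one batch between mock and ADP preincubation, give each ATP with and without regulators, and blot bound protein at 2.5 and 15 minutes. If the mock beads already hold in ATP and respond to regulators, I can omit loading. If loaded beads still empty quickly, I will titrate the ADP concentration or loading time.

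The modellers should also know that this behavior isn't established on membranes, at 37 °C or in millimolar ATP.

Why should the washed complex let go so readily? Most likely its nucleotide pocket is largely empty, so ATP skips a slow ADP departure that would limit it in cells and that the regulators would speed up. It is also possible that free ADP simply competes with ATP while the regulators loosen the Par6–Lgl contact. Loading helps in both cases.

So, provided ADP suppresses the fast release in my pilot and the regulators restore it, I will preload every time course and hand over apparent rates of complex dissociation, without calling them nucleotide exchange rates.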